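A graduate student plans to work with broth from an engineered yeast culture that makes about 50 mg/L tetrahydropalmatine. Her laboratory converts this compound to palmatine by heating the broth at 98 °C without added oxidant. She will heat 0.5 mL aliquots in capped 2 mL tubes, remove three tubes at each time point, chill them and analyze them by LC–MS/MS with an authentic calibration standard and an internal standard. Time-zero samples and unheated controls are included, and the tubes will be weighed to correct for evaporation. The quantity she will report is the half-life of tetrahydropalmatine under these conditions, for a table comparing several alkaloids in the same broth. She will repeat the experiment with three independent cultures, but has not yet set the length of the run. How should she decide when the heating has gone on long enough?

A half-life describes the loss of starting material, so the length of the run should be set by how much tetrahydropalmatine remains. It is tempting to stop when palmatine levels off, but the oxidation passes through partly oxidized intermediates and may give side products. Palmatine can therefore appear at a different rate from that at which its precursor disappears.

Could a capped tube run out of oxygen and stall the reaction? At 50 mg/L, half a milliliter contains about 70 nanomoles of tetrahydropalmatine, while 1.5 mL of air holds about 13 micromoles of oxygen. That is nearly a 200-fold excess, so the alkaloid itself cannot exhaust the supply, although other broth components could consume some. Evaporation is covered by weighing, and loss without heating is covered by the controls.

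Next, consider whether all the tetrahydropalmatine experiences the same conditions. If the broth still contains yeast, some may be dissolved and some held in cells. Heating could release the second pool, replenishing the liquid while oxidation depletes it. An analysis of supernatant alone would then understate the starting amount and probably overstate the half-life. With clarified broth, this concern disappears.

How much decay must she see? Reaching 50 percent locates the first halving, but says little about whether the rate constant holds. Following the decline through 25 percent to about 12 percent lets her compare three successive halvings. Similar intervals support first-order decay, whereas lengthening intervals would mean that no single half-life describes the reaction. About 6 mg/L would remain, which should be easy to quantify, and heating much longer would add little to her table.

She can be quite confident in the usual approach. She should use one pilot with widely spaced times to find the scale, then run each culture until roughly 10 to 15 percent remains, with about eight time points across that span. If cells are present, she should extract the whole aliquot at every point, including time zero. She can then fit each culture separately and report the mean half-life and its spread, provided the halvings agree.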